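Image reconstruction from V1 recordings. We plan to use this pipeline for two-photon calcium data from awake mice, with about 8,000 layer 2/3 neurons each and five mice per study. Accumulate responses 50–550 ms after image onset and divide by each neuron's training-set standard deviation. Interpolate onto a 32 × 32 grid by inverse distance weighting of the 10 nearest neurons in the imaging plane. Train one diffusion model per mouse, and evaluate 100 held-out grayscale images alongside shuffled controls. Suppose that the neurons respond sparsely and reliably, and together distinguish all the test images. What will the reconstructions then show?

Let's follow one neuron through a trial. The image appears, the cell fires after some tens of milliseconds if its preferred feature is present, and calcium rises within our window. It may still carry signal from the previous image, or respond more strongly because the mouse is running. To mislead us, those effects would have to rival the image response or track image identity. With reliable responses and randomised order, they should mainly add noise.

Next we scale its response and blend it with its neighbours, which in mouse V1 often prefer quite different orientations. Could that erase the pattern? We have about eight neurons per grid point, so we do lose some individual tuning. But responses are sparse, so an active cell is usually mixed with quiet ones. Its signal shrinks without being cancelled, and unequal distance weights give different cells different footprints. To confuse two images, their differences would have to nearly vanish across roughly a thousand local mixtures at once, which is unlikely. Neighbours also share approximate receptive field positions, so the grid preserves coarse spatial information.

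Finally, the diffusion model can supply convincing detail that the neurons never specified. Telling 100 images apart takes much less information than drawing them, which limits how far we should trust fine texture.

Given adequate training data, we should see image-specific reconstructions that clearly beat the shuffled controls, recovering broad light and dark regions and major contours within the recorded visual field. Fine detail will be softened or invented. The interpolation can stay as planned.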